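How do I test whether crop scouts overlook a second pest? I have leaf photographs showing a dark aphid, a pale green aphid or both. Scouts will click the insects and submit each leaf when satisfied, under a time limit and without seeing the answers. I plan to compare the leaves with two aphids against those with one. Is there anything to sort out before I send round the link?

Best answer: Tell them, "Leaves can be aphid-free or carry up to two." Accept submissions with no clicks, and slip in some clean leaves.

If you reveal that every leaf is infested, scouts will refuse to quit before finding something, yet still relax after one aphid. You get extra hits on solitary pale aphids and about the same success on pairs. Since the second-pest penalty is the product of the two solitary hit rates minus the rate of finding both, those extra hits make your scouts look worse at second pests than they would otherwise.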